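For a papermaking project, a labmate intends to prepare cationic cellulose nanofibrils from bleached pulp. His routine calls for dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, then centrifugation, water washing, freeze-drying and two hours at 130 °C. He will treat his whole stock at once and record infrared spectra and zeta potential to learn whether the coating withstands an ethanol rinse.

His coating may be gone before the ethanol ever touches it. There is a type of cellulose nanofibril for which this very sequence, acidic treatment followed by water washing and only then curing, leaves essentially no silane. Reacting those fibrils at pH 8 produces a positive material that keeps silane through both solvents.

He should adjust the silane solution to pH 8, let it mix for 2 h at room temperature, and stir it with the fibrils for 24 h. His workup and cure can stay. The product will include particles of roughly 10 µm, which he should bear in mind when forming sheets.

His pulp might respond differently, so treating the whole stock at once is premature. Two small lots, one at each pH, will tell him. After final water and ethanol rinses, he should look for positive zeta potential and bands near 2850 and 1467 cm⁻¹ above the untreated baseline.

Unless the pH 4 lot shows both, he should commit the stock to pH 8 after confirming that lot.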